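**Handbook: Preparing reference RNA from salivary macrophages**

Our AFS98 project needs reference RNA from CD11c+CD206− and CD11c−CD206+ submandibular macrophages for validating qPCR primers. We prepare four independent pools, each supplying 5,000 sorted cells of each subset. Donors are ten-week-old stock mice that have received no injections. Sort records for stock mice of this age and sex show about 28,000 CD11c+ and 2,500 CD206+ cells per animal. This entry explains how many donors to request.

1. **Check what the donors have received.** When mice have had CSF1R antibody, ordinary yields no longer apply. CD11c+ cells drop steeply, while CD206+ cells are relatively spared in some labs and heavily lost in others, for reasons nobody has tested. Anyone sorting from dosed mice should allow for losing both and check their regimen with pilot counts and sections. These donors are uninjected, so use the recorded yields directly, with no depletion allowance or dosing pilot.

2. **Follow the digestion and gating used for the records.** Recovery depends on how the tissue is handled. The recorded figures already include routine processing losses, so they are good predictors as long as the procedure stays the same.

3. **Add the usual margin.** Multiply the 5,000 cells required by a safety factor of 1.5, giving a target of 7,500 per subset. This covers ordinary variation between animals and between sorts.

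4. **Divide the target by each subset's yield and round up.** For CD11c+ cells, 7,500 ÷ 28,000 rounds up to one mouse. For CD206+ cells, 7,500 ÷ 2,500 gives three. Work them out separately because a surplus of one population cannot fill the other tube.

5. **Take the larger answer for each pool.** Both subsets come from the same glands, so three mice supply both. Four pools therefore require twelve donors. Assign each animal to only one pool so that the preparations remain independent.

6. **Sort and lyse promptly.** Keep suspensions cold after digestion to protect the RNA, and check purity on a small aliquot, since carryover from the abundant population could distort the rarer sample.

7. **Log the yields.** Record age, sex, enzyme lot and cells recovered per mouse, so that the next request rests on current figures.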